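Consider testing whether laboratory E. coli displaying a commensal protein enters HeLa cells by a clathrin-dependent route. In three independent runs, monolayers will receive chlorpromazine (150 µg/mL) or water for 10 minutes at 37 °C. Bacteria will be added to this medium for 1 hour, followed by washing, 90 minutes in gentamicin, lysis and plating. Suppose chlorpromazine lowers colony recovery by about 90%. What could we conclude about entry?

Chlorpromazine is a cationic amphiphile that disrupts clathrin-coated pits at roughly 5–10 µg/mL. At 150 µg/mL, about 0.4 mM, it damages membranes generally. Over 70 minutes, HeLa cells are likely to become leaky or detach, so internalized bacteria would be washed away or exposed to gentamicin. This concentration can also harm E. coli directly, and the water control shares none of these effects.

We could therefore conclude nothing about the entry route, because toxicity alone could produce a 90% drop. Repeat at a dose that blocks transferrin uptake while preserving monolayer integrity and bacterial viability, then confirm any effect by knocking down clathrin heavy chain.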